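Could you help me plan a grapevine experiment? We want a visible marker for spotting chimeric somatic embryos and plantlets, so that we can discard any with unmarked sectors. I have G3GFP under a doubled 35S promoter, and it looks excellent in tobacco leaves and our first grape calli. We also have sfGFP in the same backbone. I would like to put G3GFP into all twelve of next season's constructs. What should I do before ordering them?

Regenerate both reporters side by side first. In cotton, bright G3GFP callus gives pale embryos, although sfGFP and Clover stay strong at four months under the same doubled 35S promoter. Such fading could make transformed tissue look unmarked. Grape may differ, since G3GFP works in other crops.

Image several independent lines as callus, stage-matched embryos and plantlets, with fixed settings and empty-vector background subtracted. If G3GFP consistently weakens relative to sfGFP, suspect the variant and order sfGFP. If both weaken, examine the promoter or tissue. If both stay bright, either will do.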